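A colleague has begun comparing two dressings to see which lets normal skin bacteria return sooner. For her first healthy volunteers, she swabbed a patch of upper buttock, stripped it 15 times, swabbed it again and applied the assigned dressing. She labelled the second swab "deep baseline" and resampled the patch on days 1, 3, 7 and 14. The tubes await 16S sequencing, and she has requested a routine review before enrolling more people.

The main weakness is the deep baseline. Fifteen strips make a suitable wound but usually leave no detectable bacterial DNA at this site. Distances from that swab could largely be distances from reagent contamination, making both dressings look poor.

She should test the stored baselines against blanks by 16S qPCR and exclude any that fail. The surface comparison remains available, although it can understate recovery because returning communities tend to resemble deeper layers by two weeks.

For new volunteers, she should take the deep baseline at about 10 strips. Experience elsewhere is mixed, so she needs to check loads at 0, 5, 10 and 15 strips with her own tape and keep the deepest level reliably above air-exposed swabs.

Repeated swabbing may also remove bacteria or mix layers. The 0-, 5- and 10-strip baselines therefore belong on separate patches of one buttock. The other should carry four 15-strip wounds, each left unswabbed until its assigned day. She can then compare dressings using within-person weighted UniFrac distances to both surface and deep baselines.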